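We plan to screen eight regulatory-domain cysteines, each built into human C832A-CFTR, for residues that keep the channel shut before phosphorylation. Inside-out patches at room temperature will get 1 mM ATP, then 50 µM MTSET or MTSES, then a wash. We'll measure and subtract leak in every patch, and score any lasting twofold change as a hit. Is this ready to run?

The usual worry with such small currents is leak, but you are already correcting for that. My concern is that your scoring treats the starting construct as a blank.

A standard background has properties that nobody chose it for, and these get credited to whatever you add. The yeast X-33, for example, is sold as wild type but has a faulty histidine-making enzyme, so its slow growth without histidine can pass for the species' top speed.

Your construct lacks one native cysteine and keeps the rest. If the reagents act on the parent channel, all eight mutants could score as hits without any of your sites mattering.

That can happen in C832A, probably through those remaining cysteines. MTSET can raise its current two- to threefold with or without PKA, and the rise before PKA survives washout. Such a change doesn't even show that your site was labeled, whereas responsive sites can rise about 12- to 21-fold. MTSES at 50 µM can inhibit the parent strongly and irreversibly, so drop it from the screen.

Results differ between labs, so run plain C832A first. Record three minutes in ATP, apply 50 µM MTSET to a plateau, wash with ATP present, and finish with 75 nM PKA. Treat the mutants identically. Report the current after MTSET relative to both the ATP baseline and the PKA plateau, and call a hit only when its fold increase significantly exceeds the parent's.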